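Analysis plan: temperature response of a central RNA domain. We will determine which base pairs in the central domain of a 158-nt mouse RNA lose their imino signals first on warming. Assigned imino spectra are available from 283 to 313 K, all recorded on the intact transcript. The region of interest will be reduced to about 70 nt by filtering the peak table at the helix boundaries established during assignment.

We will use these boundaries directly. Physically shortening an RNA can create mispairing or remove a crucial terminal nucleotide, and would justify screening 10-nt deletions past any failures before refining ends one residue at a time. Here only table rows are removed, and the measured molecule keeps all its contacts, so no construct screen is needed. We will normalise each resolved peak to its 283 K intensity, plot it against temperature, and rank the losses, noting that faster solvent exchange can weaken signals before a helix melts.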